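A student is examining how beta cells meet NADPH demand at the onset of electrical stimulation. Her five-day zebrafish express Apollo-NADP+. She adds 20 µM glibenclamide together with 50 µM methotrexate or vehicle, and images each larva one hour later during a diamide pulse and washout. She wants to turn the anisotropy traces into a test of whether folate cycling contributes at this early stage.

Start with what produces the signal. Let N be free NADP+, which lowers anisotropy r as it rises. In a simple washout model, NADP+ appears at rate s, through oxidation and synthesis, and is reduced at rate kN. Then dN/dt = s − kN, and N approaches s/k exponentially. Over an approximately linear sensor range, this gives

r(t) = p − (p − r₀)exp(−kt),

where t is time since washout began, r₀ is the starting anisotropy and p is the plateau. The half-time is ln(2)/k. Real cells have several supply routes and a variable pool, so p and k should be estimated separately.

Attributing a change to folate cycling requires that the drug leave NADP+ synthesis largely alone. This can fail when methotrexate accompanies eight hours of stress, because prolonged exposure may inhibit NAD kinase and prevent pool expansion. That mechanism is inferred, but such experiments call for adding the drug in the last hour.

Here the entire exposure is one hour, and the early response is the question. Methotrexate is already brief, so adding the drugs together is correct. She can proceed as planned.

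1. Stagger dosing so that every fish receives one hour. Use 10 to 15 per group, including unstimulated controls and 200 µM UK5099 as a control for slowed recovery.
2. Record five minutes of baseline, five in 10 mM diamide and ten of washout. Confirm that oxidation levels off and untreated fish recover in about five minutes.
3. Fit each phase separately, leaving p free. Obtain each fish's half-time and its plateau shift, r(20 min) − r(5 min), using time from the start of recording.
4. Check absolute baselines, comparable diamide drops and a flat trace from an unresponsive sensor variant.
5. Compare both readouts between methotrexate and vehicle.

A difference would support an early folate contribution. A null result would apply to this first hour only, since adaptation may develop later.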